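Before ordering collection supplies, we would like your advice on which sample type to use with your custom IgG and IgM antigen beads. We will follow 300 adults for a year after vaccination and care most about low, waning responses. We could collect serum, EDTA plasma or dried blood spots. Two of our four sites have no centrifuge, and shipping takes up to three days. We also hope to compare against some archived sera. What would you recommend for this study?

We recommend serum at all four sites. It matches your archive and avoids the extra extraction variability of dried spots, which matters most for weak responses.

Collect 5 mL in serum separator tubes, clot for 30 to 60 minutes, and spin at about 1,300 g for 10 minutes within two hours. Two small centrifuges would be a worthwhile purchase. Ship at 2 to 8 °C, then store single-use aliquots at minus 80 °C, since IgM tolerates repeated thawing less well.

If you cannot add centrifuges, these are the options:

- Our next choice is shipping clotted blood chilled, never frozen, and spinning on arrival. Antibodies generally tolerate three days, although hemolysis increases.
- Dried blood spots are best if refrigeration or venipuncture is impractical. Dry them for at least four hours and bag with desiccant. A 3 mm punch holds only about 1.5 µL of serum, which limits how concentrated a sample you can test.
- EDTA plasma is worthwhile mainly if you also need cells, as it still requires spinning.

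Before ordering in bulk, compare promptly separated serum with your intended field method in 20 to 30 donors, including weak responders, for both isotypes. Check the archive's freeze-thaw and heat-inactivation history too, since active complement can mask weak responses on beads. This varies between assays, so include aliquots heated at 56 °C for 30 minutes in your pilot, with cutoffs from identically treated negatives. If heating better separates weak responders from negatives, use it throughout, without reheating archived sera already inactivated. Finally, run each participant's visits on one plate with a shared reference serum, and reserve one bead lot for the study.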